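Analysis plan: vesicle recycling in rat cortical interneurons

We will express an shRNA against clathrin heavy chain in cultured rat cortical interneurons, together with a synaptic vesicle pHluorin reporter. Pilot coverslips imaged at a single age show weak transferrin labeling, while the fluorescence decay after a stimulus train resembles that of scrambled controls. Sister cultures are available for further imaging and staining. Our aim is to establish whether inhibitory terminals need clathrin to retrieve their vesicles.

Data like these arise when falling clathrin levels cross one process's threshold before another's. In mouse hippocampal cultures, a quarter of normal clathrin supports little transferrin uptake but nearly normal retrieval. At about an eighth, retrieval collapses, even at physiological temperature. Our pilot could lie between those thresholds, so weak transferrin labeling cannot certify the knockdown. The analysis will therefore rest on measured residual protein.

1. We will extend depletion to at least 90%, sampling daily once loss approaches 70%, where a few percentage points begin to matter.

2. At each age, we will calculate residual clathrin as (transfected soma staining − background)/(untransfected neighbor staining − background). This value will set the endpoint, because cultures deplete at different speeds.

3. We will measure transferrin uptake and retrieval at those same ages. Each pHluorin trace will be scaled as (F − baseline)/(peak − baseline), since depletion can shrink responses to long trains. We will report initial decay slopes in percent per second, because nearly flat traces give unreliable time constants.

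4. We will plot both readouts, relative to controls, against residual clathrin and locate each decline. If retrieval holds throughout, we will state only that it tolerates the depletion reached. Conflicting publications will be compared on this axis too.

5. Any block must be rescued by shRNA-resistant wild-type clathrin, with other endocytic proteins unchanged. External acid must quench the lingering signal, showing that the reporter remains exposed to the bath rather than inside slowly acidifying compartments.

The expected thresholds come from somatic staining in one preparation, and findings across laboratories are mixed, so whoever runs this plan should verify them in our interneurons. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. Imaging after trains will neither resolve ultrafast endocytosis nor identify the failing step.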